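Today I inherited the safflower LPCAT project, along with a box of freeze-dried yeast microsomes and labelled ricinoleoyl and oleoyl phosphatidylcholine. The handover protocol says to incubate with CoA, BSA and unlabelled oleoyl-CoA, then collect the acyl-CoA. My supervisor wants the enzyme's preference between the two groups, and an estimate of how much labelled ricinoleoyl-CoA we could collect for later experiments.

I need two different numbers, because product made is not product kept. Yeast thioesterases consume ricinoleoyl-CoA roughly five times as fast as oleoyl-CoA. BSA will guard the oleoyl ester, but neither it nor the unlabelled pool will preserve the other. I will check that with each ester and empty-vector microsomes at our BSA concentration.

For preference, I must follow the label into both extraction phases. I will count free acids from the chloroform by thin-layer chromatography. I will wash the aqueous phase and denatured BSA three times with chloroform, then saponify, acidify, extract, separate and count. Each group's transfer is its acyl-CoA plus free acid dpm, less the empty-vector total, divided by specific radioactivity.

Could a phospholipase fool me? I will scavenge CoA with dithionitrobenzoic acid in excess over thiols, which should leave only traces if release requires CoA.

For yield, only surviving ricinoleoyl-CoA counts, and I expect very little. I will propose recovering the free acid and converting it separately, chemically or with an acyl-CoA synthetase, starting with a small pilot.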